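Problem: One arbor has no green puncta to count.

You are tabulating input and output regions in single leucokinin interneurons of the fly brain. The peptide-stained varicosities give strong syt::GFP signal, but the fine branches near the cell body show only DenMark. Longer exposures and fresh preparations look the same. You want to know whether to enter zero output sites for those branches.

Enter "unresolved" for now. In peptidergic cells, syt::GFP may chiefly label dense-core vesicles, so glowing varicosities do not prove that it would reveal clear-vesicle synapses elsewhere. Image nsyb::GFP alongside leucokinin staining. Puncta lacking peptide on the DenMark-positive branches suggest that they send as well as receive, while absence of both vesicle reporters supports input alone. Evidence for this bias is limited to one cell class, so confirm suspected outputs by serial-section immunogold electron microscopy, requiring clear-vesicle clusters or a dense bar opposite a postsynaptic thickening.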